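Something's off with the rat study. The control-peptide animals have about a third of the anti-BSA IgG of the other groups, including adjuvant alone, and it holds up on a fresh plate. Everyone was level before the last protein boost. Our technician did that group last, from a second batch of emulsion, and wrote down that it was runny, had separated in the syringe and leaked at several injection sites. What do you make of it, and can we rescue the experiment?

The control group almost certainly got a failed boost. A separated emulsion makes a poor depot, and the leakage means those rats also received less BSA. They were level beforehand and now sit below adjuvant alone, which fits underdosing much better than suppression by the peptide. Any advantage of your test peptide over this group is therefore uninterpretable.

To check, run each rat's pre-boost and post-boost sera on the same plate and compare the fold rises with the technician's notes. Weaker rises in rats with leaks would support the explanation, although the bad batch may have affected them all. Check the preparation record too, since a wrong aqueous volume could have both broken the emulsion and changed the BSA dose.

You can rescue a good deal. Everything before the last boost stands, as do the final comparisons among groups given the first batch. Look at test peptide against adjuvant alone first, because if those are similar, there is probably little benefit to chase. Report the control group with the deviation explained, without dropping individual rats or adjusting for a guessed dose.

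If the rats are still available and your protocol allows it, boost every group again three to four weeks after the last injection, bleeding just before and 7 to 10 days after. If you use Freund's, this should be incomplete adjuvant, given at fresh sites. Controls catching up would support a delivery failure, but their dosing history will still differ. To claim a sequence-specific benefit, you will need a repeat with test peptide, control peptide and adjuvant alone.

Next time, make one batch with 30 to 50 percent extra for losses, and alternate injections among coded groups. For a water-in-oil emulsion, mix between locking syringes until a drop holds together on cold water, and retest if it stands. Pause a few seconds before withdrawing the needle, and remake anything that separates. Do thank your technician for writing it down.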